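Can a sample pass its checks and still be the wrong molecule? Returning copper and zinc to the enzyme SOD1 restores metal content and activity, yet can oxidize its cysteines. A subsequent failure to aggregate gets attributed to bound metal, although the unnoticed oxidation may be responsible.

Similarly, heating a biaryl with thiolate to strip methyl groups from two facing sulfurs can eject one sulfur and close a ring. The methyl signals disappear from the NMR spectrum just as hoped. Each procedure performs extra chemistry that the chosen check fails to reveal.

**Exercise**

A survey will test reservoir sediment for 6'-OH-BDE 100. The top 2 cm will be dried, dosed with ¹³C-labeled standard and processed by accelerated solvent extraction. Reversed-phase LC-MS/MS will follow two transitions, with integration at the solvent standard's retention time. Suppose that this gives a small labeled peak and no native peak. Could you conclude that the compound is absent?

**Solution**

The conclusion requires the molecule to keep its identity through an energetic step, although such steps can divert material into related forms. Extraction stands where metal addition and hot thiolate stood, and the single retention time is the incomplete check.

For this congener, extraction enhances conversion of native and label alike to an unidentified OH-pentaBDE, probably by rearrangement. A scarce parent can thus drop below detection, and no internal standard can correct a missing peak. The result could be a false negative.

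The product elutes slightly earlier in the same transitions, so it can be counted. Determine its offset using an extracted matrix spike and a solvent standard. Locate both labeled peaks in each injection and inspect both native positions, accepting only coeluting peaks with the confirmation transition. Add parent and product within each channel before forming the isotope dilution ratio, treat standards and blanks identically, and flag any detection resting on the product alone.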